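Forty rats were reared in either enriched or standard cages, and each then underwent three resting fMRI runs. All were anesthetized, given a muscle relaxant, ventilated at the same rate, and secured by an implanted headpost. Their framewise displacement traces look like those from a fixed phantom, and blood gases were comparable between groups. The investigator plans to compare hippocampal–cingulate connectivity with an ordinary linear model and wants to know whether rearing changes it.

The right model follows from how a measured correlation arises. Write each regional signal as x = s + a, where s is the physiological signal and a is the artifact caused by head movement. If signals and artifacts are independent, then cov(x₁, x₂) = cov(s₁, s₂) + cov(a₁, a₂). A group contrast therefore includes any group difference in the artifact term.

In subjects free to move, that term can depend on the spikiness, frequency content and persistence of movement as well as its amount. Equal mean displacement then fails to guarantee cancellation. That is when one summarizes many features of the trace with about five principal components, covaries them, and tests for leftover motion effects.

These rats, however, were anesthetized, pharmacologically immobilized and fixed by the skull. They had no way to fidget or jerk, and their traces resemble those of an inert object. The head movement term is effectively zero in both groups, leaving cov(x₁, x₂) ≈ cov(s₁, s₂). Components drawn from these traces would describe measurement noise and use up degrees of freedom. The ordinary analysis is therefore the right one.

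1. Preprocess all runs identically, so that processing introduces no group difference.
2. Extract the average time series from each of the two regions, and compute their Pearson correlation r for every run.
3. Apply z = ½ ln[(1 + r)/(1 − r)] to stabilize the variance.
4. Average the three z values for each rat, since runs from one animal are not independent.
5. Fit z = b₀ + b₁G + e, with G equal to 1 for enriched rearing and 0 otherwise. Include a random cage effect if animals shared cages.
6. Report b₁ with its confidence interval, along with the usual displacement and physiological summaries.

The coefficient b₁ estimates the effect of rearing on this connection under the anesthetic used.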